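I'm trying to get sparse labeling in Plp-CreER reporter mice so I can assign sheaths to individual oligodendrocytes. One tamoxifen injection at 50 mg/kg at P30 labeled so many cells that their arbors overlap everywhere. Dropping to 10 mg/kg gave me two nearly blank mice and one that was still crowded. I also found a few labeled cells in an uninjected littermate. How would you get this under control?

I would try about 20 mg/kg with tighter control of delivery, while measuring how much labeling occurs without tamoxifen. Two blank mice and one crowded mouse at the same dose suggest uneven dosing or variable leak, so lowering the dose alone probably won't solve it.

Delivery is the first suspect. For a 15 g mouse, 10 mg/kg from a 20 mg/mL stock is only 7.5 µL of oil, which is easily lost. Make fresh tamoxifen at 2 mg/mL in corn oil, dissolve it completely at 37°C protected from light, and give 10 µL/g intraperitoneally for 20 mg/kg. Weigh each mouse and pause before withdrawing the needle. Also regenotype those three animals, and keep everyone at one copy each of Cre and reporter.

The uninjected littermate probably reflects tamoxifen-independent recombination, which is well known in Plp-CreER, especially with sensitive reporters such as Ai9 or Ai14. If it shared a cage with injected mice, carryover is also possible. Separately housed, oil-only controls will distinguish the two.

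For the pilot, compare oil alone with 10, 20 and 30 mg/kg at equal volumes per gram, using three or four mice each, balanced across litters and sexes and caged by dose. Collect them all at two weeks. Judge density in the region you will analyze, since a dose that suits cortex can crowd corpus callosum. Sections of 100 to 200 µm, cleared if necessary, will preserve more complete arbors.

Look closely at that littermate first, though. If its cells are bright and isolated, leak alone may give you the labeling you need, provided you don't need to know when they recombined.

If density remains erratic, switch to a less sensitive reporter such as mT/mG, whose membrane GFP also shows sheaths and connecting processes well. For very sparse labeling in dense white matter, consider MORF3, which labels only a small fraction of recombined cells but requires immunostaining.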